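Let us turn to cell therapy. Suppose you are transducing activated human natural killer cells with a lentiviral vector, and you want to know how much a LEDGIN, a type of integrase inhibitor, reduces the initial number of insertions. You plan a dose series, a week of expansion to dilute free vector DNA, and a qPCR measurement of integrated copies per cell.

That week assumes every culture retains its copies equally. In activated primary CD4+ T cells carrying a single-round HIV reporter, this fails. Untreated copies plunge between days 3 and 7, while copies with CX014442 above its IC50 hold, flattening the dose-response.

We don't know whether natural killer cells do likewise, so check. Run Alu-LTR qPCR on both days, subtract background, normalize to CCR5, and divide late by early at each dose, including vehicle. If ratios agree and signals exceed background, keep day 7. If they differ, take day 3 as your provisional estimate.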